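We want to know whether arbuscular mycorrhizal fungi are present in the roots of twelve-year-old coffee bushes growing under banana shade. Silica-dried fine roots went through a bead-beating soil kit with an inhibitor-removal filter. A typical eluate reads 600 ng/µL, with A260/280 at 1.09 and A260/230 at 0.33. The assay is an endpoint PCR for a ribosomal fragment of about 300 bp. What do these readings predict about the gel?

Absorbances add, so each reading equals DNA absorbance plus that of co-extracted compounds such as phenolics. Those compounds lower the ratios and inflate the concentration. Inhibition, however, depends on which compounds reach the reaction, and the kit's filter targets inhibitors. Poor ratios therefore cannot predict blank lanes, and unfiltered CTAB extracts can fail with slightly better ones.

Dilute by 600/20, or thirtyfold. This probably gives less than 20 ng/µL, but a short, multicopy target needs little. Run 2 µL in a 25 µL PCR, and accept a distinct band near 300 bp if the no-template control is blank.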